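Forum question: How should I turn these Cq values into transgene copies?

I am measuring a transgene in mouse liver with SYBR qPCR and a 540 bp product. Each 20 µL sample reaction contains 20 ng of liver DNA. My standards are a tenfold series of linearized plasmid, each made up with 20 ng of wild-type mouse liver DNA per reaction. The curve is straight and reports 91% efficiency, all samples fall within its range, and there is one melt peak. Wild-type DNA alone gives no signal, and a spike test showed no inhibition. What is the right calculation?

Best answer: Fit Cq against log10 copies and read your samples off the line, which is the right approach here. With long SYBR products, that can overestimate copies when standards contain almost no total DNA and amplify less efficiently than DNA-rich samples. The remedy then is about 0.05 ng/µL of non-target DNA in the master mix. Your standards and samples, however, already share 1 ng/µL of mouse DNA, so that mismatch is absent and you need no extra carrier. Calculate copies = 10^((Cq − intercept)/slope), and report them per nanogram of liver DNA.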